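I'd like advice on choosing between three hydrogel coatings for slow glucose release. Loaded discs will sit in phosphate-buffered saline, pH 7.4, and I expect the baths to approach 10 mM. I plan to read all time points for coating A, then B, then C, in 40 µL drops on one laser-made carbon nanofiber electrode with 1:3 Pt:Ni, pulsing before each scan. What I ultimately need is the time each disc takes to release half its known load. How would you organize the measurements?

Above all, add a 60 s hold at −0.2 V versus Ag/AgCl after every scan, before you remove that drop. Otherwise, at concentrations around 10 mM, the oxidation current shrinks with repeated use even though you pulse each time. Coating C could then appear slowest merely because you read it last. Neither 0 nor +0.2 V sustains the electrode as well.

Prepare the electrode with five cycles in successive drops of clean buffer. For each reading, apply −0.9 V for 20 s without stirring, go directly into a scan from 0 to +0.8 V and back at 50 mV/s, hold, and change the drop.

Convert to concentration using standards on that electrode and R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Dilute strong samples below 4 mM, and use anodic current alone for early ones under about 0.3 mM. Keep an eye on the raw currents, whose decline R might hide, and include a glucose-free disc extract as an interference control. Then correct for dilution and rank the coatings by their interpolated half-release times.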